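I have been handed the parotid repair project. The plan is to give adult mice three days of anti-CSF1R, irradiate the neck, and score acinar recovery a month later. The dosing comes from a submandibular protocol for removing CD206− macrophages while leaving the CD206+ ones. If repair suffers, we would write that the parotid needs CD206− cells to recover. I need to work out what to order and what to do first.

Brief anti-CSF1R strongly depletes CD11c+CD206− macrophages in the adult mouse submandibular gland, but CD206+ cells are relatively spared in some hands and heavily depleted in others. So I cannot count on selectivity even there, and I am changing glands and adding radiation. If both subsets go, I could blame poor repair on the wrong cells.

I need a pilot with our exact dosing and irradiation: four mice on antibody and four on isotype, matched for age and sex. One parotid from each goes to flow cytometry with counting beads, giving cells per gland. Percentages could stay level while both subsets shrink. The other gets sectioned and stained for IBA1 and CD163, my proxy for CD206, because flow is said to undercount those cells.

If both readouts show CD206− loss with CD206/CD163+ numbers intact, I can call the depletion selective in number, though the survivors might behave differently. If both subsets drop, even unevenly, I cannot pin repair on either. I will budget for losing both and order the eight pilot mice first.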